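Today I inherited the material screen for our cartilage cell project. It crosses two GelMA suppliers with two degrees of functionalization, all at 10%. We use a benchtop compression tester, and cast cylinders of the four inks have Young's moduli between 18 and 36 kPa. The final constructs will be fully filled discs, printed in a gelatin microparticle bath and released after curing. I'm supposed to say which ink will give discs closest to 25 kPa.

A modulus measured on cast GelMA can be over ten times that of the same ink printed in this kind of bath. The likely reason is that particles lodge in the ink and leave pores on melting. That changes the material itself, so it matters in compression as well as shear. “Fully filled” only tells me where the nozzle travels.

My four inks span a factor of two, so fabrication could swamp the whole screen. Even a threefold allowance for dilution and porosity would be too optimistic.

For a first guess, I'll divide by 15–20, which puts the discs around 1–2 kPa, perhaps lower. That factor is narrowly based on shear storage modulus in highly functionalized GelMA. I can use it only as an order-of-magnitude warning here, and I can't assume it for the less functionalized inks. Still, I should tell the team today that probably none will reach 25 kPa.

The real screen has to use prints. For each ink I'll make three independent batches, noting extrusion pressure, because the cast error bars will understate print variation. After removing the bath, I'll compress prints and same-ink castings at 37 °C with matching dimensions, loading rate and fitted strain range. First I must check that our load cell resolves such small forces. Each ink then gets its own cast-to-print ratio, to be rechecked with any new lot, supplier or bath.

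Spare discs can spend a day at 37 °C in our culture medium, since phosphate-buffered saline may exaggerate swelling. I'll weigh them wet, freeze-dry them and divide wet mass by dry. Twice the cast ratio would fit severe softening, but squaring that to claim a fourfold loss would mislead me.

Once cells are in, I'll test at the start and after a week, as strong growth may soften the discs. I'll report everything as bulk stiffness, which need not be what the cells feel.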